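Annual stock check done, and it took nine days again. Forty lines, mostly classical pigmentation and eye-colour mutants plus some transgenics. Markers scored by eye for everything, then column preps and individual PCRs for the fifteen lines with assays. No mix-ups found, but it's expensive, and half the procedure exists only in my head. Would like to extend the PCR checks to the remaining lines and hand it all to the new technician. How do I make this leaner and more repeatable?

Replace the columns with single-fly squish preps, which should save the most time and money.

1. Squash each fly in 50 µl of standard squishing buffer with 200 µg/ml proteinase K. Incubate for 30 minutes at 37°C, then 3 minutes at 95°C, and use 1 µl per PCR.
2. Test three flies per line in a fixed plate layout, with positive, wild-type and water controls, aiming for one cycling programme.
3. Add assays only for transgenics and lookalike mutants. Scoring by eye suffices for distinctive markers, and many classical lesions are unmapped. If you keep ebony, PCR detects the e^11 deletion, but can give wild-type-sized bands across the annotated exon 2 insertion in e^1. Stocks may differ, so test dark homozygotes before adopting that assay.
4. Give each line a spreadsheet row with a photograph, primers, expected bands and what to do after a mismatch.

Validate the squishes on your fifteen existing assays first. Have the technician write the protocol while watching you, then run it alone on a few coded lines.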